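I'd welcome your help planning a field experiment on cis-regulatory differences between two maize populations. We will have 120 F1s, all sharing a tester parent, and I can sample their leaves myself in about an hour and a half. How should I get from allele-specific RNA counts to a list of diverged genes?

Start at planting. Pair the populations side by side in randomised blocks, then sample straight through the field, noting each leaf's order, time and position. Even in your short window, allelic ratios vary with order at hundreds of genes, though most show no detectable shift. Finishing one population first would confound your list.

Once you have verified that the populations overlap in order and position, fit log2(non-tester/tester) on population, block and cubic order, weighting by the precision the counts allow. Say how many genes follow order, and list only population differences that withstand adjustment.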